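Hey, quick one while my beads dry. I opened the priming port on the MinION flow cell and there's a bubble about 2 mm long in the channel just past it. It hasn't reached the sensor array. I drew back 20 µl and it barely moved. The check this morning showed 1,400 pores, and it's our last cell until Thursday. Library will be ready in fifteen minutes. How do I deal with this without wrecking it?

Don't prime yet, because that would push the bubble onto the array. It is harmless where it sits, and the likeliest reason it didn't move is a poor seal at the tip.

Keep the cell flat, with the SpotON cover closed and the priming port fully open. Set a P1000 to 200 µl, seat a fresh, empty tip upright and snugly in the priming port, and slowly turn the dial towards 220 to 230 µl without touching the plunger. Stop once the bubble is out and a little buffer has entered the tip.

If your first attempt removed 20 µl of actual liquid, you have less room, since the usual limit is 20 to 30 µl. Go a few microlitres at a time and watch the array, which must stay covered. Stop at once if the buffer edge approaches it from the outlet side.

If the bubble still sticks, don't tap the cell or pull harder. As a last resort, make sure liquid reaches the port, then dial the priming mix in very slowly while watching the bubble. If it stays pinned and buffer passes it, carry on. If it moves towards the array, stop and draw back, using the extra liquid you have just added. Should a little air get through, you generally lose only the pores it touches, so a cell starting at 1,400 is still worth loading.

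Then prime as usual with 800 µl, wait five minutes, and add 200 µl through the priming port with SpotON open. Have liquid right at the end of the tip before inserting it, and leave a little behind each time.

Before any of this, get elution buffer onto your beads, as they only need about 30 seconds of drying. The eluted library will wait happily on ice, so add the sequencing buffer and loading beads only once the cell is ready.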